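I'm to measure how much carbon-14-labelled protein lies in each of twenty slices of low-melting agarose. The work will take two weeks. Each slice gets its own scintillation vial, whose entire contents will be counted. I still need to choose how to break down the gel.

Decay over a fortnight is no concern with carbon-14.

Melting is the convenient choice, but heated samples can become difficult to retrieve from a surface. Protein melted in iodide without reductant tends to stay on silica columns, possibly because oxidation crosslinks it, and the eluate then underreports it.

That loss needs a support that holds protein back from the fraction being measured. I have no column and no elution, since everything stays in the vial. Crosslinked or not, the protein contains the same carbon-14.

I'll go ahead in the ordinary way, melting each slice in about 1 ml of water in its capped vial and mixing in a water-compatible cocktail while it's still warm. Once the vials have cooled, I'll count them with a blank slice and the usual quench correction.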